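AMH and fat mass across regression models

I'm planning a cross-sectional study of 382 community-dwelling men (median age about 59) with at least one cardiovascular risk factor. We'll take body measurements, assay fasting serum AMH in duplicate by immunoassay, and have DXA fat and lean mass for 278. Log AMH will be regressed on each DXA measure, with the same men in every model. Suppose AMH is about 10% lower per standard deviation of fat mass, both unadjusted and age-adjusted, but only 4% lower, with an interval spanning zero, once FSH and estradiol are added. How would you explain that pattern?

Let's put the coefficients on one scale. A 10% reduction is about −0.105 in natural log units and 4% is about −0.04, so we need to explain a shift of roughly 0.065. If log AMH has a standard deviation near 0.6, our 278 men give a standard error of roughly 0.035. The adjusted interval then runs from about 10% lower to 3% higher, which leaves room for a real association.

Could the 104 missing scans be responsible? They might limit generalisation, especially if the heaviest men were excluded. But we have the same men in every model, so a change in sample contributes nothing to the shift.

Could the hormones simply be collinear with fat? If they explain roughly 10–20% of its variance, our standard error grows by only about 5–12%. That would not itself pull the estimate down by more than half. The shift is about a tenth of a standard deviation of log AMH, which we could get from a hormone correlating at about 0.3 with both fat and, inversely, AMH. That is plausible shared variation.

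We should be more careful about calling it confounding. Fat aromatises androgens to estradiol, which feeds back on FSH, and FSH acts on the Sertoli cells that make AMH. Adjustment could therefore remove part of a real pathway. Equally, poor Sertoli function lowers AMH and raises FSH through reduced inhibin B, so FSH may partly be a second readout of our outcome.

We would conclude that fatter men have lower AMH, that age does not explain this, and that roughly 60% of the association is shared with FSH and estradiol. Hormonal mediation is plausible, but these data cannot separate it from a common cause or reverse causation. We would report the age-adjusted estimate as the overall association, add each hormone separately, and describe the remaining 4% as inconclusive.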